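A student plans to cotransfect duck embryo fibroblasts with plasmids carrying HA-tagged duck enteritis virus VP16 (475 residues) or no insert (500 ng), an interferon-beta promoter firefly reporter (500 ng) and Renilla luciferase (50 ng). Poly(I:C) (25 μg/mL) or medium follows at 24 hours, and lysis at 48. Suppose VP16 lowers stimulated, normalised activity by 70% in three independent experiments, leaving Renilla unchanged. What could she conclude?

I picture a fibroblast taking up the plasmids. It experiences some transfection stress and may sense the foreign DNA, but its empty-vector counterpart receives the same load. Over the next day it accumulates VP16, so the protein is present when poly(I:C) arrives. RNA sensing then activates IRF7 and NF-κB, which switch on the interferon-beta promoter. VP16 should still be expressed at lysis, and the cells making luciferase are largely those that received it. The medium-only wells show how much activation came from poly(I:C) itself.

Could the cell simply be too sick or overloaded to make firefly luciferase? VP16 proteins are transcriptional activators and could compete for shared machinery when overexpressed. But toxicity or a general shutdown sufficient to remove 70% of the signal should also lower Renilla. Its unchanged level argues against both, and rules out a ratio that fell because VP16 activated the Renilla promoter.

I also wonder about the HA tag, since the cell only ever encounters the tagged protein. It adds nine residues to 475 and has no recognised tendency to inhibit interferon induction. Tags can disturb folding or obstruct a binding site, but that usually weakens a function. Here it would have to create a strong, selective inhibitory activity that native VP16 lacks. I find that unlikely, and wouldn't make the conclusion wait for an untagged construct.

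Given clear induction in the empty-vector wells, I think she could conclude that expressed duck enteritis virus VP16 inhibits poly(I:C)-induced interferon-beta promoter activity in duck embryo fibroblasts, by about 70% under these conditions, without needing other viral proteins. That would not yet identify the step it blocks or establish its role during infection. Measuring endogenous interferon-beta mRNA would be the natural next step.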